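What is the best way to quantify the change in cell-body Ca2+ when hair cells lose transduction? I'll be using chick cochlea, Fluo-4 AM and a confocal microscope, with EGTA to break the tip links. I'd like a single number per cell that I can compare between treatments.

Most people would outline the entire soma, but that may understate the change. Expect the bundle and lower soma to dim by about half. The punctate upper soma appears to stay bright, probably from trapped dye, though its behaviour hasn't been quantified across cells.

Default to the lower half. Load first, then image both halves at non-saturating gain before and after EGTA, in normal Ca2+, alongside a sham. If neither dims, check loading and transduction. Use the whole soma if both dim equally, and stay with the lower half if it dims more.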